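Stool DNA screens are meant to tell whether gut bacteria can convert bile acids. In short bowel syndrome, several of the pathway's genes turn up even where its products are nearly absent, probably because other bacteria carry similar genes. The capacity is greatly overcalled.

Likewise, mice engineered so that two "microglial" genes make cells killable by an injection seem to offer selective removal of these brain immune cells. Yet certain lung macrophages express both genes, and die at lower doses. Each method trusts a signature that reaches beyond its supposed owner.

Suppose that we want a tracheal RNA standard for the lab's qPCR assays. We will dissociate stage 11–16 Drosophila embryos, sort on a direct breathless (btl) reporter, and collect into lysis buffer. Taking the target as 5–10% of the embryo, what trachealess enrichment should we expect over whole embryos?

Our signature is btl, and the sorter, like the gene search or the injection, acts on every match. The unintended matches are known: besides trachea and midline, this reporter labels amnioserosa, lateral ectoderm and endoderm. Arithmetic promises ten- to twentyfold, but arrays of such sorts give about twofold. qPCR may read higher, yet the standard would still make other tissues' genes look tracheal.

Do not rely on btl alone, even with a midline control.

1. Image whole embryos at high gain at every collected stage, listing all labelled tissues.
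2. Pilot several gates, assaying trachealess, markers of each other labelled tissue, and mesodermal twist.
3. If twist persists, try tighter gates.
4. If off-target markers rise as much as trachealess, switch to another enhancer or two labels overlapping only in trachea, and validate again.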